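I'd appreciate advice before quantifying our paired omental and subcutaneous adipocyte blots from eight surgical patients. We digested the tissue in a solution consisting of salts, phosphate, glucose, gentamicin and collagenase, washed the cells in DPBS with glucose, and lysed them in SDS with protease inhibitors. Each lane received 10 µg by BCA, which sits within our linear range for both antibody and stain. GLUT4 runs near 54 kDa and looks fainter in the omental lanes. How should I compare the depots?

Ordinary total protein normalization suits these samples, and you can use the blots you already have.

The first thing I look for with isolated adipocytes is bovine serum albumin in the digestion mix. When it is present, some follows the cells through repeated washes. It then takes up part of the measured load, depresses normalized expression and may attract antibody at 60–65 kDa, just above GLUT4. Your digestion and wash solutions contained none, so you have no reason to repeat the isolation, add washes or change the reference.

1. Measure the 54 kDa band in each lane and subtract local background.
2. Measure the background-corrected total protein stain over the same span of every lane.
3. Divide the band signal by that total.
4. Calculate each patient's omental-to-subcutaneous ratio, using lanes from the same membrane.
5. Test the log ratios against zero, and report the geometric mean ratio with its confidence interval.

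If the interval lies below 1, your data support less GLUT4 per unit of cellular protein in omental adipocytes.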